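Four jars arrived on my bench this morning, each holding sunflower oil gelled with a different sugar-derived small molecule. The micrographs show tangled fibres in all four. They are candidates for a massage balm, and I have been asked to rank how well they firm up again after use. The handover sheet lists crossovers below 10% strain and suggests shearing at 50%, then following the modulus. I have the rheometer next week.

Would 50% resemble a massage? It should put G″ above G′, but that only tells me the balm is flowing. A hand moving a millimetre over a layer a tenth of a millimetre thick already imposes 1000%. Moderate yielding probably leaves many fibres intact and ready to reconnect, while harsher treatment leaves fragments that rebuild poorly. I could get four excellent recoveries from balms that stay runny in use. My main change will be to take the breaking steps up to 700%.

I'll begin with 1 Hz amplitude sweeps covering 0.01–1000%, to find one probe strain within all four linear regions. It will probably lie between 0.01% and 0.1%. I won't rank by crossover, since yielding late is no promise of healing.

Next I'll reload, wait for G′ to settle, and call that G′₀. The program will apply 100% for 3 minutes and the probe for 30, then repeat, adding 100% each time until it reaches 700%. I'll score each step as 100 × recovered G′ / G′₀. Comparing neighbouring steps would disguise how much has gone altogether.

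By the last step, the sample will have been sheared six times already. I therefore need fresh portions at 100%, at 700%, and wherever recovery fell to roughly half. Three cycles each will do, with 10 minutes of shear and 50 of rest. If any modulus is still rising, I'll lengthen the rest for all, keeping the other settings identical.

Oily samples may slip, crack at the rim or leave the gap. I'll watch the edge and recheck low values on roughened plates.

My table will give gentle and harsh recovery alongside strains and times, and the ranking will lean on the harsh test. Support for 700% specifically is slim, so I'll check whether my curves are still falling there.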